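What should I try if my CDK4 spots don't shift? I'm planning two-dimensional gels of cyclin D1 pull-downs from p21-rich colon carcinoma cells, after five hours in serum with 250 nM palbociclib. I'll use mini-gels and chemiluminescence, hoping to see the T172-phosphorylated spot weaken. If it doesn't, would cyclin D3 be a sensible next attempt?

Best answer: Both choices catch the kinase by a subunit shared among different complexes. Whenever a treatment can reshuffle those complexes, such a catch may look unchanged even though one class has lost its signal.

Either cyclin brings down CDK4 with and without p21, and palbociclib probably leaves the phosphorylated kinase p21-free. You would get a second negative and might decide that the drug had done nothing.

Add a p21 pull-down next. At a dose that lowers pRb phosphorylation in cells, T172 phosphorylation and kinase activity fall there, but hold up in cyclin D1 and D3 pull-downs. That comes from qualitative blots of one line, so run all three from one lysate, since none represents the others. For each, report the most acidic CDK4 spot over total CDK4, along with recovery. Save some whole lysate, and use phospho-T826 over total pRb to decide whether the dose is working.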